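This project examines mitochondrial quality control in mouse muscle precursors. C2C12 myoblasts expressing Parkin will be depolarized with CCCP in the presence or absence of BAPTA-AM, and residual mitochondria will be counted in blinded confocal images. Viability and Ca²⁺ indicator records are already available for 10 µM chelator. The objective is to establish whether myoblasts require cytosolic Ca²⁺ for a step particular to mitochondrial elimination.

Dose qualification. The primary comparison will be restricted to a dose that preserves general autophagic flux. BAPTA-AM can suppress flux at 10 µM, causing mitochondrial retention even in viable, well-buffered cells. The existing records therefore cannot qualify that dose.

Each independent experiment will include vehicle and 2.5, 5 and 10 µM chelator, in both resting and CCCP-treated cultures. Loading conditions will match across assays. Every condition will have one well exposed to 200 nM bafilomycin A1 for about 2 h and one unexposed well. Following immunoblotting and loading normalization, flux will equal LC3-II in the exposed well minus LC3-II in the unexposed well. Unpaired LC3-II levels will not be interpreted, since induction and failed degradation can both raise them.

Acceptance rule. An acceptable margin around vehicle flux will be fixed beforehand. A dose will qualify if its confidence interval lies within that margin, with and without CCCP. Nonsignificance will not suffice. The anticipated dose is 5 µM, although this expectation rests on sparse evidence from human RPE1 cells and may not hold in myoblasts.

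Primary outcome. Cultures will receive chelator during 3 h of 10 µM CCCP, followed by 21 h in fresh medium, once this schedule is confirmed to produce clearance in controls. The percentage of cells with more than five remaining mitochondria will be compared with vehicle, using independent experiments as replicates.

Supporting analyses. Time-lapse imaging will assess fragmentation, Parkin arrival and perinuclear clustering to identify the sensitive stage. Equimolar EGTA-AM will provide a slower buffer of similar affinity. An effect confined to BAPTA-AM will suggest rapid, local signaling, while leaving off-target action possible. Knockdown of the mitochondrial Ca²⁺ uniporter, or combined knockdown of all three IP3 receptors to avoid compensation, will provide a genetic test.

Interpretation. Should retention occur solely at disqualified doses, the question of specificity will be reported as unresolved, regardless of effect size.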